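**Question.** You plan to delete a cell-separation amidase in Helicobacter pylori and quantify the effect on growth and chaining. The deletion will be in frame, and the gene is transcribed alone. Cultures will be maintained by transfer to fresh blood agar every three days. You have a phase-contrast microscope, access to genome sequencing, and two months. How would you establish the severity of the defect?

**Model answer.** Polarity is the customary concern, but there are no cotranscribed genes to disrupt.

The maintenance routine matters more, because it keeps an impaired population multiplying before assessment. Such populations may compensate, leaving less of a defect to measure. Here, a fortnight brings about five transfers. In the related Campylobacter jejuni, that can remove much of an amidase mutant's growth and chaining defect, by an unknown route and with no suppressor found by sequencing. The same is only a suspicion in H. pylori, but it would make the enzyme seem less necessary than it is.

Severity should therefore be measured in minimally passaged isolates, whatever the genome shows. I would freeze several independent transformants at once and immediately record growth on plates and chain lengths, counting clumps. I would passage mutants and parent at least five times, or as often as the working cultures if more, then compare early and late stocks together. If the defect fades, I would report both states with passage numbers and base my estimate on the earliest.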